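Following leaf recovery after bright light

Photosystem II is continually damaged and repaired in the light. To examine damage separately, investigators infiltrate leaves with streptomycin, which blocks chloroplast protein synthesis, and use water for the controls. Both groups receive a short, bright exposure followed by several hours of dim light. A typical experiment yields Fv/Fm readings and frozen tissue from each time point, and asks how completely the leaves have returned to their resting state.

Assess pigment recovery directly, even when Fv/Fm is identical between groups. Streptomycin can slow zeaxanthin epoxidation after mild stress, although the epoxidase is nuclear-encoded. The effect appears indirect and may follow blocked repair, but evidence is limited.

Quantify violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z) by HPLC before exposure, at its end and through four hours of recovery. Calculate the de-epoxidation state as 100 × (Z + 0.5A)/(V + A + Z), replicating enough to resolve about ten percentage points. Similar peaks followed by a slower fall in treated leaves indicate reduced epoxidation.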